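Fluorescein-labelled porous silica can lose most of its brightness when coated with the polymer PEG-PEI, possibly because the coating acidifies the dye's surroundings. Anyone estimating particle numbers from fluorescence would find too few in the coated sample.

Senescent cells, which have stopped dividing, are usually counted with a stain generated by a lysosomal enzyme. A day of bafilomycin can nearly abolish staining a week later, probably by disrupting that enzyme, while the cells otherwise remain senescent. In each case, the treatment changes how much signal a given amount of material yields.

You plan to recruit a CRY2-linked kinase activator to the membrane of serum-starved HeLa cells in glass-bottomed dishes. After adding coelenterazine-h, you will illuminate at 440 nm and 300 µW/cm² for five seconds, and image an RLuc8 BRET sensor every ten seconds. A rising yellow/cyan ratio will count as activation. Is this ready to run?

Notice that the stimulus falls on the indicator as well as the target. Whenever that happens, a changed indicator can pass for changed biology.

| Part | Particles | Senescence | Your plan |
|---|---|---|---|
| Treatment | Coating | Bafilomycin | Blue light |
| Signal source | Dye | Lysosomal enzyme | Luciferase reaction |
| False reading | Fewer particles | Fewer senescent cells | More kinase activity |

The comparison tells you where to look, but the direction is particular to this reporter. Such a 440 nm exposure dims RLuc8/coelenterazine-h emission, by an unproven mechanism, and raises yellow/cyan for up to about two minutes. The plan is therefore not ready.

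Unlike the stain, this readout can be kept, because you can change the stimulus. Use one 100 ms pulse of narrow-band 490 nm light, starting near 55 µW/cm², which still activates CRY2. Confirm membrane recruitment with a red tag. Then give the same pulse to cells containing sensor and substrate but no CRY2, whose ratio should remain level.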